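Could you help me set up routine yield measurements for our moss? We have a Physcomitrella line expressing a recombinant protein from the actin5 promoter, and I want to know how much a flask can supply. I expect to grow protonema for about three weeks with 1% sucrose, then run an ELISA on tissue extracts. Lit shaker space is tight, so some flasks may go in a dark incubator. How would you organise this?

A yield figure comes from extracting weighed tissue, measuring the protein the ELISA can detect, and scaling up to the whole flask. It therefore reflects the culture conditions as well as the line. For one actin5 line at any rate, 1% sucrose in the light takes that reading to zero within two to three weeks, even when the first week looks normal. Sucrose-fed cultures in darkness give almost nothing. Nobody knows why, but your plan could make a good producer look useless.

Use Knop ME without sugar, and run fewer flasks if necessary so that all are lit. Start them from a shared inoculum, with three for each harvest at one, two and three weeks. Multiply product per gram by harvested weight to get the supply per flask.

When space allows, set flasks containing 10 µM NAA beside untreated ones. In that same line, this auxin gives around five times as much product per gram after a week.

Skip the dark incubator and begin with the lit, sugar-free series.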